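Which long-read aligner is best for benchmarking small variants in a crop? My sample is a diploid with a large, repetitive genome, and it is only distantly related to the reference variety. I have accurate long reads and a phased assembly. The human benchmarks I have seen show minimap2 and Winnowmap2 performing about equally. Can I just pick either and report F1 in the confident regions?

Don't count on that tie carrying over. Begin with minimap2 and expect Winnowmap2 to score lower, but run both, as few plants have been examined.

Your main hazard, potentially bigger than polyploidy, is reads with no counterpart in the reference. They land confidently on lookalike repeats, even in confident regions. To test this, simulate reads from your assembly at about 10-fold and 30-fold, and compare calls before and after discarding reads with half or fewer of their bases from one-to-one regions. If they are to blame, precision rebounds and deeper coverage stops lowering it.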